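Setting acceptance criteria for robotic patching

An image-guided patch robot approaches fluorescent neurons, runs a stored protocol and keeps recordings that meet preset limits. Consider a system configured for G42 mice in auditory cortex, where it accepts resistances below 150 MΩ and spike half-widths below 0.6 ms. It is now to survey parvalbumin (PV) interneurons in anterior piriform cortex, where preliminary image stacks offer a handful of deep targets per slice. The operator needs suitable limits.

Most operators would simply loosen the existing limits slightly. That assumes the few targets are the familiar neurons, yet sparse labeling can signal a different type altogether. Healthy piriform G42 cells average roughly 450 MΩ, fire adapting trains of 1 ms spikes and reach only about 70 Hz, so the robot would discard most of them. Disable both filters, use 10 pA steps, and verify these provisional, juvenile values against neocortical G42 cells in the same slices and piriform PV-Cre cells. Run the PV survey itself with PV-Cre labeling.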